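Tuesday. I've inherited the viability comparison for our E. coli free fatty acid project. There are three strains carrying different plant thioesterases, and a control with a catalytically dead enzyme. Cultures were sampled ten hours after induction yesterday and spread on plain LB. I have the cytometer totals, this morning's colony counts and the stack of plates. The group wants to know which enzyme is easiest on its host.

I could divide colonies by cells now, but that assumes the same share of survivors has shown up for every strain. I have no grounds for that. Fatty acid producers can go on yielding new colonies for around five days, and swapping the thioesterase can change the delay. A strain that looks nearly dead today might have by far the most survivors. It might also be both slow and dying, and only waiting will distinguish the two.

So I'll keep every dilution at room temperature in a sleeve, with blank plates, and ink in new colonies each morning. I'll allow five days at minimum and stop once all four strains have had two quiet days in a row. Support for the five-day figure is slim, so the counts get the last word.

Then I'll take plates with about 30–300 colonies, divide the count by mL plated times the dilution fraction, and divide again by total cells/mL. The control should land near one. The group will get that fraction and days to plateau in separate columns.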